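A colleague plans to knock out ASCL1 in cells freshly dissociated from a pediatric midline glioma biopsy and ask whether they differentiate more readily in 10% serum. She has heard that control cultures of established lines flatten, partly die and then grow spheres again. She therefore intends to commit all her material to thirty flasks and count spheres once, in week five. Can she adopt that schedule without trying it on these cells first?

She should run a small pilot first. The effect she describes is real. In DIPG-XIII, controls and ASCL1 knockouts both attach in serum, and only controls regrow spheres after two to three weeks of increased death. In BT245, the genotypes separate by about three weeks. An early count can thus make a large difference look slight. Her biopsy cells, however, may follow another timetable or never make spheres again, and thirty empty flasks would say little about ASCL1.

She can start a few control and knockout flasks, preferably from cells that have never seen serum, with matching cultures in stem medium to expose any general growth defect. She should return floating cells at each feed, inspect weekly, carry on through any die-off and count at weeks four to five. Spheres and attached cells belong in separate tubes for expression work, since attached controls can lose ASCL1 and resemble knockouts.

If the pilot controls regrow spheres, she should schedule the large experiment by their timing. If they have none at about ten weeks, she should choose another assay.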